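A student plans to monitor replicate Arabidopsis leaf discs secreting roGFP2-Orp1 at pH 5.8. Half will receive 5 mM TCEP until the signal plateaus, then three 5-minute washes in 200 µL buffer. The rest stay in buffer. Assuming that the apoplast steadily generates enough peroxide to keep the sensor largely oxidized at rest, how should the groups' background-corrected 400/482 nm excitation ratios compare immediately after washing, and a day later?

Peroxide oxidizes Orp1, which passes the oxidation to roGFP2 as a disulfide. This raises fluorescence excited at 400 nm relative to 482 nm, so resting discs have a high ratio. TCEP works well at pH 5.8 and reduces the disulfide, lowering the ratio.

Could TCEP leave the sensor unable to respond afterwards? It would have to block the cysteines or remain in sufficient quantity to keep reducing them. Reduction simply restores the free thiols that the sensor needs to detect peroxide. If roughly 10 µL carries over at each wash, three washes dilute 5 mM to around 1 µM or less. The tissue may retain somewhat more, but TCEP is consumed as it reacts, while peroxide is continually replenished. Any residue would only delay re-oxidation briefly compared with a day.

Immediately after washing, the treated discs should therefore have a lower ratio than the controls, although recovery may have begun during the washes. A day later, their sensor should have re-oxidized, and both groups should show similarly high ratios.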